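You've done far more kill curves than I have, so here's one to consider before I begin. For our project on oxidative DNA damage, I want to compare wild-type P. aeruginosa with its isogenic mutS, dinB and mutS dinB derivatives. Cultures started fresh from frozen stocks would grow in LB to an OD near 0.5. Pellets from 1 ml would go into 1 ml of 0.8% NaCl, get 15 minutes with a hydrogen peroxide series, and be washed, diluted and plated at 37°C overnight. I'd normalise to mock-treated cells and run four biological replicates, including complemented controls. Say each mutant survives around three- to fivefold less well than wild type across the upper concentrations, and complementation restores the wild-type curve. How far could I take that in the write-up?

You could say that MutS and DinB each help P. aeruginosa survive peroxide, by about three- to fivefold under these conditions, and that the genetics are consistent with a shared pathway. Independent effects should multiply, making the double roughly nine- to twenty-fivefold more sensitive, and four reasonably tight replicates ought to show that.

Now, could the mutants simply be seeing more peroxide? A suspension that dense can break down a fair amount in 15 minutes, so catalase does affect the dose. But it would have to be lower in all three mutants and come back with complementation. These are isogenic strains, harvested at the same growth stage and treated at the same density, and neither a mismatch recognition protein nor a translesion polymerase has an obvious route to controlling catalase. A stray katA mutation in the mutator wouldn't be rescued by putting mutS back. So no, that wouldn't hold me back.

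I'd show the full curves with the complemented strains, and discuss repair or tolerance of oxidative DNA damage as the likely mechanism.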